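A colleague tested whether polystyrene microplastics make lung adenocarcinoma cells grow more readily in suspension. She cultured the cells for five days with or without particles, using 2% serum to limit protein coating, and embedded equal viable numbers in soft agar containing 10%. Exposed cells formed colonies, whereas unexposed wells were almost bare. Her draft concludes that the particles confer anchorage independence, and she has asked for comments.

The conclusion needs another control. Low serum before harvest can leave a competent line almost unable to form colonies, and serum supplied in the agar may not rescue it. How widely this happens is unknown, so she should repeat both arms alongside unexposed cells kept in 10% throughout. If those grow while viable 2% controls fail, the cells were already anchorage independent and her baseline was suppressed. She can then report increased growth after low-serum culture. A wider claim requires exposed cells to outperform unexposed cells after full-serum culture too.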